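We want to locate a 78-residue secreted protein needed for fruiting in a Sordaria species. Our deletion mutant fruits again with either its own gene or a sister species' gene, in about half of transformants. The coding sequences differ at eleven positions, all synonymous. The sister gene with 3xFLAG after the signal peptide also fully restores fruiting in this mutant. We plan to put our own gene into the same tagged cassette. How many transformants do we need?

A transformant fruits when two conditions hold: its construct encodes an active protein, and its insertion expresses well enough. Let a be 1 for a fully active fusion and 0 for a dead one, and let p be the fraction of untagged lines that rescue. Among n independent lines, the chance of at least one rescuer is then 1 − (1 − ap)^n.

If a is 0, no number of lines helps. Ordinarily a tagged ortholog cannot tell us a, because small proteins that share a function may differ in terminal packing, charge or processing, and hence in tag tolerance.

Here, however, every substitution is synonymous. Both constructs make the same polypeptide in the same host, so the existing rescue establishes a = 1. There is no reason to build alternative fusions.

Requiring a 95% chance gives (1 − p)^n ≤ 0.05, so n = ln(0.05)/ln(1 − p), rounded up. With p = 0.5 and comparable expression, that is five. Make the planned construct, score fruiting in five transformants beside the usual controls, and image those that rescue.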